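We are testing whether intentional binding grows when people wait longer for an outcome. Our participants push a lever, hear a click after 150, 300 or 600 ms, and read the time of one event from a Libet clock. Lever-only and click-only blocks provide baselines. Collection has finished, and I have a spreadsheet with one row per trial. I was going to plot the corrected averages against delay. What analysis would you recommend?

That plot could rise with no change in perception. If people sometimes give the click's time for the lever, or vice versa, each average moves inward by approximately their error rate multiplied by the delay. A steady 3% would produce 9 ms at your middle delay and 18 ms at your longest. I would proceed this way.

1. Decide now to present results both including and excluding people best described by these mistakes.
2. Reference every report to the lever push, retaining those near the other event.
3. Build each person's normal densities, fLever and fClick, from their baseline means and variances, adding the relevant delay to the click mean. This is your null.
4. Fit lever reports with (1 − p)fLever + p·fClick and click reports with (1 − p)fClick + p·fLever.
5. Fit causal-inference models, which use the probability of a causal link either to choose or to weight an integrated estimate. Your several delays let you free the expected delay as well as the causal prior.
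6. Compare AIC person by person, and simulate your design to confirm that the models can be told apart.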